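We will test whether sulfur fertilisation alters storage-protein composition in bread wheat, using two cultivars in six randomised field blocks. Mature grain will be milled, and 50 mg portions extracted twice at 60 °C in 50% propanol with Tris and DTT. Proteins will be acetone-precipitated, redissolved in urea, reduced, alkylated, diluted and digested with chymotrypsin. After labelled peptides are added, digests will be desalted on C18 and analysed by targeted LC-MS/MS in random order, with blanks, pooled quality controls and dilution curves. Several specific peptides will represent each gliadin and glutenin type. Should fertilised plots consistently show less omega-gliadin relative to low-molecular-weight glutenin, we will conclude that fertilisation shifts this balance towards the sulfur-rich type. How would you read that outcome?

Omega-gliadins contain little or no cysteine and methionine, whereas low-molecular-weight glutenins are rich in cysteine, so the shift you describe makes physiological sense. The question is whether the preparation could produce it artificially.

The most serious candidate is extraction bias. Sulfur supply can change glutenin cross-linking, so alcohol alone could recover different fractions of glutenin from fertilised and unfertilised grain. However, two extractions at 60 °C with buffered DTT should break down those polymers and release their subunits alongside the gliadins. Acetone precipitation and redissolution may recover protein types unequally, and labelled peptides added later cannot correct for that. A steady recovery difference would nevertheless cancel when you compare the ratio between treatments, and I see no strong reason for it to track fertilisation.

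Digestion is another possible weakness, because these repetitive proteins have few lysines and arginines. Chymotrypsin suits them, and although its cleavage can be uneven, several specific peptides per type should expose an aberrant one. Sequence differences between cultivars could alter peptide yields, but would not mimic a fertiliser response within a cultivar. The labelled standards, dilution curves and pooled controls cover ion suppression, saturation and drift.

Finally, sulfur may change grain size or total protein, but a ratio within each sample is unaffected by uniform dilution. The ratio alone cannot tell you whether omega-gliadin fell, glutenin rose or both, and your conclusion claims only a change in balance.

I would go ahead as planned and read that outcome as fertilisation shifting the balance towards the sulfur-rich type, in these cultivars under these field conditions. I am fairly confident, because the risk of an analytical bias consistently following treatment looks small.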